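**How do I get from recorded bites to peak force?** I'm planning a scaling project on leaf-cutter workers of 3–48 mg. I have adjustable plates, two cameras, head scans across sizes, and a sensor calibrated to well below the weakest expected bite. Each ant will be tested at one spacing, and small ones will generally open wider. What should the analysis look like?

**Best answer.** People usually ask whether tiny bites will register, but your calibration settles that. The harder part is extrapolating unlike subjects to a condition you haven't observed. Assume away a real source of variation and it resurfaces in your estimate. Microscopists who match moving molecules to still templates get spurious tilts for this reason.

Your still template would be a universal force-angle curve. It could reward small ants for wide gapes that cost them little, giving too shallow an exponent.

The best angle can change with size. It is probably wider in small leaf-cutters, though that rests on one species, so test the direction. Spread spacings within each size class, using eight or more ants per class, and standardise bite direction and leverage. Build curves from your scans and fit each class's optimum separately. Divide each force by the fraction of peak on its own curve, then regress log force on log mass.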